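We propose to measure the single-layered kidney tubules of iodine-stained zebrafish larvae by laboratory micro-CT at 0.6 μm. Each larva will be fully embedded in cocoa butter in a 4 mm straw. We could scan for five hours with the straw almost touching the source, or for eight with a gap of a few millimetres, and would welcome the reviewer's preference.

Drying is the usual objection to such long scans, but complete embedding answers it. My concern is that both options hold something fragile beside a warm object for hours. Absorbed heat can change a soft structure's shape, which no realignment of images restores. This is probably why thin embryonic membranes blur and collapse in submicron scans, and I suspect that your tubules could likewise appear falsely narrow or broken.

Choose the wider gap, and use the room to wrap the straw in a few snug layers of reflective Mylar, which turns back radiant heat while passing X-rays. Secure it outside the field of view and check clearance through a full turn. Keep the butter, which images smoothly despite being crystalline. Since the evidence for wrapping is qualitative and comes from chick tissue, scan a spare larva wrapped and then bare, in that order because damage may persist. If shielding helps, the wrapped walls should be sharper.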